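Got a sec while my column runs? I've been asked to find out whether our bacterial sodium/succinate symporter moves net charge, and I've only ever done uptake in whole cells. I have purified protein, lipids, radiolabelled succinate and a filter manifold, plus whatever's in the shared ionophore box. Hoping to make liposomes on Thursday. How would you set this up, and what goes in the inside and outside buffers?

Measure initial uptake at a fixed sodium gradient while varying the voltage with potassium and valinomycin.

- Reconstitute at about 1:100 protein to lipid by weight, remove detergent thoroughly, then freeze, thaw and extrude at 400 nm in inside buffer.
- Inside, use 100 mM KCl, 50 mM choline chloride and 20 mM HEPES, adjusted to pH 7.5 with Tris.
- Outside, use the same HEPES, 50 mM NaCl and 1, 10 or 100 mM final KCl, with choline chloride bringing total salt to 150 mM. With 1 µM valinomycin, these give about −120, −60 and 0 mV.
- Dilute concentrated vesicles 100-fold into outside buffer containing 1 to 5 µM labelled succinate. Carryover supplies 1 mM potassium, so count that.
- Sample at 10, 20, 40 and 60 seconds, quench in ice-cold, isotonic sodium-free buffer, filter on 0.22 µm nitrocellulose and wash.

Include solvent-only controls at each potassium concentration, plus sodium-free and protein-free blanks. Avoid nigericin and monensin, which dissipate your gradients.

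Faster uptake when the inside is negative indicates net positive charge entering, consistent with at least three sodium ions per succinate dianion. Slower uptake suggests net negative charge. No change doesn't prove electroneutrality, because the slow step may ignore voltage, so take plateau samples too and see whether final accumulation shifts.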